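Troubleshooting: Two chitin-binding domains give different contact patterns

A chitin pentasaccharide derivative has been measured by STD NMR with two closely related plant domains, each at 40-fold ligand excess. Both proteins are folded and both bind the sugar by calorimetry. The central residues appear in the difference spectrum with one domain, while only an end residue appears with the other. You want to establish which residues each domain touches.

Possible cause: Binding may have broadened the central signals too much to yield STD. Normalizing the remainder falsely moves the epitope outward.

Test: Before calculating anything, compare peak widths and heights in each unfiltered off-resonance spectrum with free ligand recorded under the same conditions.

Action: When severe broadening is selective and requires protein, label those residues "probable contact, STD unmeasurable." Combine them with the STD-positive residues in a qualitative picture, and abandon percentages for that domain. Quantify normally when lines stay sharp. Uniform broadening suggests checking shimming, viscosity or aggregation.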